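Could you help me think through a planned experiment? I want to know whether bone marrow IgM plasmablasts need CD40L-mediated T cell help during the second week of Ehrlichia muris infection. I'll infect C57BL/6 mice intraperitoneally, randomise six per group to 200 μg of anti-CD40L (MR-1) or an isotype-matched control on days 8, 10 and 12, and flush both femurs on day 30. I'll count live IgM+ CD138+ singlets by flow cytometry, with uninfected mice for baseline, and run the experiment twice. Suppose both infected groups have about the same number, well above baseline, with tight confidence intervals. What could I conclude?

My first question is whether enough antibody is present, because a failed blockade would also give equal counts. Three doses total 600 μg, or about 4 nmol of IgG. Spread through a few millilitres of plasma and accessible tissue fluid, with some clearance, that gives roughly 100 μg/ml, or several hundred nanomolar, whereas blocking typically takes a few μg/ml. Even a generous ten million activated T cells with ten thousand CD40L molecules each would carry under 1 pmol. That leaves a more than thousandfold excess to cover turnover, and both spleen and marrow are readily reached from blood. Underdosing therefore seems unlikely. Suppression of a known T-dependent response would confirm that the lot is active.

I then wonder whether the plasmablasts could fall and recover during the 18 days between the last dose and harvest. With a rough half-life of five to ten days, about 8 to 30% of the antibody would remain on day 30, probably still enough to block. Infection could speed clearance, but hiding a real requirement would take both early loss of blockade and a complete rebound to control numbers. I can't exclude a temporary dip from one endpoint, but it is the less likely explanation. If anything, the blockade extends well beyond the second week.

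I would conclude that CD40L signalling during the second week is not required to establish a normal-sized bone marrow IgM+ CD138+ population at day 30, with the confidence interval on the difference setting the largest effect you could have missed. The rise above uninfected mice shows that there was a real response to inhibit. The conclusion concerns cell numbers and this pathway from day 8, so it leaves open CD40L help during the first week, other T cell signals such as IL-21, and effects on antibody secretion per cell.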